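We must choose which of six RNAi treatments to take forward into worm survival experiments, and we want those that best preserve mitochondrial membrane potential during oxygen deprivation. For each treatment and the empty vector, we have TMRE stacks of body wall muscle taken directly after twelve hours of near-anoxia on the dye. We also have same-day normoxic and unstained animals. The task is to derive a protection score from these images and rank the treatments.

Begin with the sources of the light. TMRE accumulates in polarized mitochondria, but it also stains the mitochondrial protein aggregates that hypoxia produces, even in wild-type worms.

Let the background-subtracted intensity outside these puncta be I. If puncta fill a fraction f of the mask and are r times brighter, then

mean = (1 − f)I + frI = I[1 + f(r − 1)].

In normoxia f is near zero, so dividing by controls leaves the extra factor intact. Suppose I falls to 0.8 of normal, with f = 0.125 and r = 3. The mean is then 0.8 × 1.25 = 1.0, which looks like perfect protection. A treatment that increased aggregation could therefore top the ranking. The score must estimate I, which means removing the puncta.

1. Use unsaturated stacks that resolve spots within mitochondria, such as ten slices of a 23 µm field at 63×.
2. Subtract a constant background from matched unstained worms. Measure individual in-focus slices, keeping maximum projections for counting only.
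3. Segment mitochondria permissively, ideally with a potential-independent marker, so that depolarized ones stay included.
4. Detect compact spots brighter than the adjoining mitochondrion. Tune size, roundness and local contrast against blinded annotations, then lock the settings for all groups.
5. Dilate the spots by about one optical resolution width and delete them from the mask.
6. Take each worm's median remaining intensity, which tolerates a few missed spots. Divide by the same-day normoxic value for that treatment, and rank on this score.
7. Report puncta per field and excluded area fraction alongside it.

The real bias is unmeasured, and whether aggregate staining depends on potential is unknown. Before choosing treatments, inspect the overlays, expecting little exclusion in normoxia. See whether the ranking changes without exclusion or across detector settings. Check the detector in an aggregate reporter strain, since polarized fragments can look similar. Finally, confirm that FCCP collapses the retained signal, noting whether puncta persist.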